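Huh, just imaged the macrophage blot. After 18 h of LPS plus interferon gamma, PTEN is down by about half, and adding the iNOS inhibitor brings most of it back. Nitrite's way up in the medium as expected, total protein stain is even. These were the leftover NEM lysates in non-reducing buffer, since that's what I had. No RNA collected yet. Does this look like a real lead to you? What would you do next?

Yes, it looks worth following, since the inhibitor rescue points to NO. But I wouldn't call it loss of PTEN protein yet. Your non-reducing NEM lysates preserve oxidation, and nitrosating agents can oxidize PTEN into a form an antibody detects poorly, probably through epitope masking. The band then fades without the usual faster disulfide band appearing. Whether that happens with your antibody and macrophages needs checking.

First run the same lysates with and without 100 mM DTT, heated for 5 minutes at 95 °C. Leave empty lanes between the sets because DTT diffuses, and include a half load of control to check that the signal is linear. Look at a longer, uncropped exposure for a band just below PTEN or material higher up. Quantify the reduced band against total protein, since oxidized/(oxidized + reduced) misses undetected PTEN.

- If DTT restores the signal, you have reversible, iNOS-dependent thiol modification. Follow it with a time course, using cells given 0.5 to 1 mM peroxide for 10 minutes as a positive control for the shift only. Split fresh, light-protected lysates, with excess NEM removed, into vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes at 25 °C. Recovery with DTT alone supports a disulfide, provided the ascorbate works on a known S-nitrosothiol. Recovery with ascorbate suggests S-nitrosylation, worth confirming by biotin switch.
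- If PTEN stays down, degradation or reduced synthesis is more likely. Collect RNA and protein at 0, 4, 8 and 18 hours. If mRNA holds steady, try a cycloheximide chase or 5 to 10 µM MG132 for the last 4 hours. Add either late and recheck nitrite, since both can block iNOS induction.
- If neither explains it, check the insoluble pellet and try an antibody against another epitope.

For the next culture, I'd run untreated, inhibitor alone, stimulated, and stimulated plus inhibitor in three independent experiments. Confirm that the inhibitor lowers nitrite, and measure viability, because this much NO can kill macrophages even when loading looks even. Freeze spare wells for RNA while you're there.

If it repeats, see whether a slow donor such as DETA-NONOate, at 100 to 500 µM, reproduces it in unstimulated cells. Phospho-Akt is a useful supporting readout, though LPS affects it independently of PTEN.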